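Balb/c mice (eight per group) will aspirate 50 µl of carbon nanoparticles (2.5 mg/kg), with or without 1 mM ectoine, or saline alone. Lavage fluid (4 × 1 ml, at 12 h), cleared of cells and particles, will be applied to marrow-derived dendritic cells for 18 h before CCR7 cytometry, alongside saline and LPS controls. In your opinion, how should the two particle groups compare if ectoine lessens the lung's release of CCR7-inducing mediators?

The comparison depends on the lavage fluid carrying the lung's mediators to the dendritic cells without much else that acts on them, so I would first consider carried-over ectoine. Each mouse receives 50 nmol. Even if all of it stayed in the airways for 12 h and was recovered in 4 ml, that would be about 12.5 µM, before further dilution into culture medium. Ectoine's protective effects generally need concentrations around the millimolar range, so a direct action on the dendritic cells is unlikely.

Residual particles could also stimulate the cells. However, the dose is only about 50 µg per mouse, much of which will remain in the lung or be removed with macrophages and aggregates during clearing. To create a false difference, the small remainder would have to be both active and unequally distributed between the groups, and there is little reason to expect that.

The last concern is dilution, since 4 ml of lavage dilutes the lining fluid by very roughly a hundredfold or more. This could shrink the response, but it applies equally to both groups, and cytokines such as TNF and IL-1 act at low concentrations. Your controls will show whether enough activity survives: particle lavage needs to exceed saline lavage, while LPS confirms that the cells can respond.

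If ectoine lessens mediator release, I would expect lower CCR7 with lavage from the particle-plus-ectoine mice than with lavage from mice given particles alone, measured as percentage positive or fluorescence intensity among live CD11c-positive cells. The ectoine group will probably fall between particles alone and saline, with LPS likely giving the strongest response. That result would reasonably indicate less soluble CCR7-inducing activity in the airways at 12 h.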